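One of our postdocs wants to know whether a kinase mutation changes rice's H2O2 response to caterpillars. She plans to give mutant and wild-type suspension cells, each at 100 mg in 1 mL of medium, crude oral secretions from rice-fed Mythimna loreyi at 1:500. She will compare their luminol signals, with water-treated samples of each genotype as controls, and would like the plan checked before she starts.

Apply the same batch of crude secretions at 1:500 to both genotypes, as planned. These secretions do lower luminol light, which matters with rice leaf strips, where a flat trace cannot exclude a burst. She is using suspension cells, however, and at 100 mg in 1 mL they give a burst clear enough to separate genotypes with this dose. Any suppression is only partial, so there is no need to dialyze. She should measure each genotype against its water control and interpret a clear difference between them as usual.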